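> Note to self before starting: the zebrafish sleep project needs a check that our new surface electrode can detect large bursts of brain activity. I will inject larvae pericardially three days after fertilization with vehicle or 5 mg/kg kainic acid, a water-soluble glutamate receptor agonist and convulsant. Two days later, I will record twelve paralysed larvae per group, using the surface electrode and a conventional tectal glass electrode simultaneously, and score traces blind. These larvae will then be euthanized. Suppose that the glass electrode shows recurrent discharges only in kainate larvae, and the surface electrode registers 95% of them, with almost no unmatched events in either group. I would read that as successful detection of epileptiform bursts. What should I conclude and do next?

Let's start with the kainate. It is water-soluble, so uptake from the bath might have been poor, but pericardial injection puts it into the circulation while the blood-brain barrier is immature. Two days later much of it may be gone, and the discharges could reflect an injured, hyperexcitable brain. Does that matter here? We only need large bursts, and the glass electrode shows that they are present. Lasting damage would confound later sleep measurements, but these larvae are being euthanized.

Now the signal has to reach the surface. Could we be picking up twitches instead? The larvae are paralysed, and the events match discharges recorded within the tectum. The heart keeps beating, and the injection might disturb it, but cardiac pickup should continue between brain discharges and produce unmatched events. We have almost none. Shared electrical interference should appear in vehicle larvae too, and blind scoring makes it unlikely that expectation created the group difference.

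Could the glass electrode be helping the surface one? Crosstalk between ordinary amplifier channels is normally tiny, and nothing here suggests a fault. The puncture might give current an easier route through the skin, so amplitudes could differ in intact animals. However, I know that large epileptiform discharges can be recorded through intact larval skin, so the hole is unlikely to explain detection itself. Recording simultaneously is also what lets us match individual events, and the agreement is good in both directions, with 95% detected and hardly any extras.

That agreement tells us nothing yet about the smaller signals of normal sleep, but the check was explicitly for large bursts, and your reading stays within that limit.

I'm confident enough to accept it without another control. Conclude that the surface electrode detects large epileptiform bursts in paralysed five-day larvae, with about 95% sensitivity relative to the tectal electrode under these conditions. Then write up the check as passed and move on to the sleep project with fresh larvae.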